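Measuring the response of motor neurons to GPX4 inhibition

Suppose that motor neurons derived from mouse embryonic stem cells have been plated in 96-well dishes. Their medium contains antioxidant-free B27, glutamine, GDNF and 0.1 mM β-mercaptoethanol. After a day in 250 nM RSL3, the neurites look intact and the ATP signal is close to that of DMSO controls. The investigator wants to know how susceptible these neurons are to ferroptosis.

Survival here does not establish resistance. Although RSL3 acts downstream of cysteine supply, β-mercaptoethanol (BME) can mask its killing, even with antioxidant-free B27. Treat sister cultures with and without BME, replacing the medium completely and preparing drug dilutions in the matching medium. Apply twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours, normalizing each series to its own healthy vehicle wells. Judge susceptibility from the BME-free curve, and confirm rescue with 1 µM ferrostatin-1. Laboratories differ on this protection, so let the comparison establish whether it occurs in your cells.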